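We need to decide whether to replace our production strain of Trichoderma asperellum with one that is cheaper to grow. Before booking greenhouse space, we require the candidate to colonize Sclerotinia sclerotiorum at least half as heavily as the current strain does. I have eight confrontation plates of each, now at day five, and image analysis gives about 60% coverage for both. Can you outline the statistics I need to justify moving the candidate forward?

Coverage figures arise when a camera flattens a layered colony into its top view. Sparse and thick overgrowth can score alike, and hyphae entering along the agar go unrecorded. Your candidate could match on coverage yet fail your requirement, so base the decision on DNA copies per colony.

Today, lift all the mycelium within each Sclerotinia perimeter, from the uppermost Trichoderma to the deepest layer. Keep plates separate, record the masses, freeze, homogenize and extract weighed aliquots.

Quantify by absolute qPCR, using a tenfold standard series and Trichoderma-specific primers whose target occurs equally often in both genomes. Verify that pure Sclerotinia stays negative and that diluted extracts show no inhibition. Each plate's total is copies per reaction × dilution factor × (elution volume/template volume) × (harvest mass/aliquot mass).

Calculate the difference in mean log10 totals, candidate minus current, with its 95% confidence interval. Advance the candidate if the lower limit exceeds −0.30, which corresponds to half. Record sporulation, since spores add copies. The greenhouse work must still establish whether it controls disease.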